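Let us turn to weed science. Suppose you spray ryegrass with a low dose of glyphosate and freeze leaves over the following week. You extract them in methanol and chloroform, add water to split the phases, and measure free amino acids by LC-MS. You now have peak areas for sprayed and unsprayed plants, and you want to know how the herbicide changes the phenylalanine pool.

Some of the phenylalanine in such extracts can form in the tube. Its precursor arogenate, which glyphosate can raise, converts under even mild acidity, and a water split converts about half. Your sprayed plants could therefore read falsely high. Split the phases with cold 1% 2-amino-2-methyl-1-propanol at pH 10, freeze-dry the upper layer, and redissolve it in 80% methanol with 1 mM NaOH. Separate the compounds by zwitterionic HILIC and identify phenylalanine by its standard's retention time, because arogenate also gives phenylalanine ions inside the spectrometer. The bias in ryegrass is uncertain, so compare both extractions.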